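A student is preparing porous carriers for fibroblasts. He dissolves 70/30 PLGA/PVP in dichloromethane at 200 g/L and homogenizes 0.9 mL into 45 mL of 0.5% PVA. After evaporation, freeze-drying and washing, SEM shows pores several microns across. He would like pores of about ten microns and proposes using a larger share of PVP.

Pore size in these emulsions peaks near 2–2.5% oil to water, somewhat above dichloromethane saturation.

1. When would oil volume need correcting first? It would near 1%, where pores tend to be submicron, or from 3%, where they dwindle or disappear.
2. Does that apply here? No. His ratio is 0.9/45, or 2%, and his pores are already micron-scale.
3. What should he do? He should increase PVP as proposed, moving toward 40/60 PLGA/PVP with both volumes and total concentration unchanged, then measure the pores again by SEM.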